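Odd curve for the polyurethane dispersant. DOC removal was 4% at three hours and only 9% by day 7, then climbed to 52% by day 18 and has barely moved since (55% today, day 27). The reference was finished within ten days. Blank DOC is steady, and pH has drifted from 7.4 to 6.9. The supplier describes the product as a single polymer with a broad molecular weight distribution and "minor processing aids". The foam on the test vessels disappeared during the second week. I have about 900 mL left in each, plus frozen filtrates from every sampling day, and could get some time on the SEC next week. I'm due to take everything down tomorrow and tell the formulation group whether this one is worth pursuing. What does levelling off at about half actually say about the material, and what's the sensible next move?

It says that about half the carbon has left solution, and the rest is resistant or much slower. The lag and climb suggest biological activity, but less than half may have biodegraded. Fragments released as a polymer breaks down can stick to sludge or glass, which the three-hour check misses. The pH drift is harmless. Take tomorrow's sample, but keep the vessels running another two weeks.

There are three explanations for the plateau worth separating by SEC, using filtrates from the start and days 7, 18 and 27, plus a blank:

- Most likely, soft segments or short chains degraded, leaving urethane-rich fragments or longer chains. Expect the polymer peak to shift or change shape. Lost foam fits this, but only shows that surface activity has gone.
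- The processing aids may be less minor than claimed. Expect small-molecule peaks to vanish with the polymer unchanged, and ask the supplier for their share of the carbon.
- Least likely, the culture has stalled. SEC can't prove this, so split one vessel and give half fresh washed sludge and nutrients, with a matching blank. Renewed removal supports it, though fresh sludge also adds sorption sites.

Use refractive index detection, as UV can miss soft segments, and concentrate the filtrates if signals are weak.

Filtrates can't show whether anything sorbed. If the product stays in contention, measure oxygen uptake and DOC in the same sealed bottles, with 100 to 500 mg/L sludge solids. Percentage uptake normally trails removal somewhat, as some carbon becomes biomass, but a wide gap suggests sorption.

Tell the formulation group that it shows about 55% DOC removal, below the 70% benchmark, with a possibly persistent residue, and that biodegradation may be substantially lower. If extensive biodegradability is essential, put it on hold pending SEC. An intact polymer would be a reason to drop it, while resistant fragments would argue for a different grade.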